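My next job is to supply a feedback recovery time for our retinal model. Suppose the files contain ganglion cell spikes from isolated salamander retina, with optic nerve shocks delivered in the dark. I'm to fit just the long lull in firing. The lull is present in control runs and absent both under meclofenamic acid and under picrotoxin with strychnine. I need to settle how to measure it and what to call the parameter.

This lull arises when nerve stimulation engages a circuit requiring electrical coupling and inhibitory transmission. I would risk overstating coupling if I included the short burst that can precede it, which tends to persist under either kind of blocker. But I'm fitting only the lull, and both treatments already remove it, so the ordinary interpretation holds without another experiment. I'll align the control trials, average them, subtract the prestimulus rate, and fit the return from the trough to baseline. I'll enter the result as the recovery time of shock-evoked feedback suppression.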